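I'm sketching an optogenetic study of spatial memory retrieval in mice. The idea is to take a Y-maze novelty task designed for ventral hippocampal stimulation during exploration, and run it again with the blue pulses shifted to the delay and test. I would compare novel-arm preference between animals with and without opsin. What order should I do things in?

First I have to establish that controls can show a preference under the new timing. With 20 Hz blue light in this region across the delay and test of a repeat session, mice lacking opsin divide their goal-arm time evenly. That probably comes from the light, although retesting remains a weaker candidate. Either way, there is no deficit left to find, and a sample size based on sample-phase controls would give me false confidence.

I'll therefore begin with two tethered, opsin-free groups, run side by side with the planned maze history. One gets my intended light and the other gets none.

Clear preference in both lets me proceed, with power based on how far the lit group sits above 50%. Preference only with the laser off implicates the light, and covering the implant and connector is the first thing to try before another pilot. No preference in either sends me to the task, tether and retesting, with the light still to be rechecked afterward.

In the main study I'll test controls against chance again. If I never get a passing pilot, I'll study encoding with first-session, sample-phase light.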